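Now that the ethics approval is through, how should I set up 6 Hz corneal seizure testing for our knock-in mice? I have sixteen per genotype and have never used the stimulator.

With sixteen per genotype, I'd use an up-and-down staircase to estimate the current that makes half seize (CC50). Have an experienced user supervise a few spare wild types first, if your approval covers them.

1. Set 6 Hz, 0.2 ms pulses and 3 s duration. Verify the output on an oscilloscope across a 1 kilohm resistor, where 20 mA gives 20 V.
2. Match ages, balance sexes, and test blind at a consistent time after an hour's acclimation.
3. Apply 0.5% tetracaine to both eyes beforehand, timed as your protocol specifies. Wet the electrodes with saline for every mouse, since poor contact mimics resistance.
4. Restrain, stimulate and release into an empty cage, filming until recovery. Score stun, forelimb clonus, whisker twitching and Straub tail. Normal exploration within ten seconds conventionally counts as no seizure.
5. Start near your pilot threshold, or around 16 mA. Go down 2 mA for the next mouse after a seizure and up 2 mA otherwise, with a colleague keeping separate staircases for each genotype.
6. Estimate each CC50 with its confidence interval, bearing in mind that females often have lower thresholds.

The familiar fixed 32 or 44 mA suits drug screening but could make both genotypes all seize. If you need individual thresholds, retest at increasing currents several days apart, approval permitting, accepting some risk of kindling.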